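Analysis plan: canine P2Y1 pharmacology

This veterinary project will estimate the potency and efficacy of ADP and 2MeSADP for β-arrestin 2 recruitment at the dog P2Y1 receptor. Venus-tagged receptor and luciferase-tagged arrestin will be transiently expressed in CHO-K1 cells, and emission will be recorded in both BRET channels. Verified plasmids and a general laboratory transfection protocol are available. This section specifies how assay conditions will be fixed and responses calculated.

Receptor expression will be selected before any curves are collected. With the conventional acceptor excess, constitutively active P2Y1 can recruit arrestin in untreated cells, reducing apparent agonist efficacy as far as zero.

1. Each well of a six-well plate will receive 100 ng arrestin plasmid, provided this yields reliable luminescence, and 1, 3, 10, 30, 100, 300 or 1,000 ng receptor plasmid. Empty vector will equalize total DNA, and donor-only cells will be included. The full range is essential because a narrow series could remain saturated throughout.

2. Cells from each transfection will be read after 15 minutes with vehicle, 10 µM agonist or 10 µM MRS2500, an inverse agonist.

3. BRET will equal acceptor emission divided by donor emission. Net basal BRET will equal vehicle BRET minus donor-only BRET, and ΔBRET will equal ligand BRET minus vehicle BRET.

4. Levels combining a high baseline, little agonist effect and a clear MRS2500 decrease will be rejected for agonist work. Agonist curves will use the level with the greatest reproducible positive ΔBRET, expected near the low end. Any inverse agonist curves will use high expression.

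5. We will confirm that donor luminescence is steady and that basal BRET declines as receptor DNA decreases. Plotted against the acceptor-to-donor expression ratio, specific association should saturate, whereas a free Venus control should be weak and linear.

6. Baselines will be repeated with 0.2 U/mL apyrase to test for released nucleotides. Persistence will not fully exclude local release, and apyrase will not substitute for reducing receptor.

7. If responses are flat without a raised baseline, we will seek another cause.

The DNA amounts are screening values rather than validated optima. Because the supporting evidence is limited to tagged P2Y1 in HEK293T cells, selection will be repeated after any change of construct or cell line.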